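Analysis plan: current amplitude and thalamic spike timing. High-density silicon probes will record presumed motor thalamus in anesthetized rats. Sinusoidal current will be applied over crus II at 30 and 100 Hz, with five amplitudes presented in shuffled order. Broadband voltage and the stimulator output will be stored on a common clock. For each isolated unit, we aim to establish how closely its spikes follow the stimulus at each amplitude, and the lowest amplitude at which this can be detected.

Locking will be scored on both ordinary and doubled phases. At 100 Hz, most responsive thalamic cells in this preparation discharge at two phases about 180° apart. The ordinary phase-locking value falls toward zero as those peaks become equal, so relying on it could flatten an amplitude curve or hide a threshold.

Before sorting, we will subtract a moving 40-cycle average from each channel to remove the artifact. For every unit, frequency and amplitude, we will plot the N spike phases θ and calculate PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Our working criterion for a response will be that the higher value exceeds 4.2/√N.

Responses that pass with PLV2 above PLV1 will be classed as bimodal. Their waveforms and residual artifact will be examined across phases, since contamination or undetected spikes can give the same appearance. Affected recordings will be cleaned again and rescored.

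Both scores will be plotted against amplitude. Each unit's detection threshold at each frequency will be the lowest amplitude meeting the criterion, reported with its spike count.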